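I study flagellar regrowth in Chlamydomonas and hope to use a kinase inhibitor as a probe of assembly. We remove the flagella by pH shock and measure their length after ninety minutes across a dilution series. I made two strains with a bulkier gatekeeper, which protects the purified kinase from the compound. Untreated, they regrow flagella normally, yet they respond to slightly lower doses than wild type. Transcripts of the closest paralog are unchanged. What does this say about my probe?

It leaves the probe's target open. Normal regrowth could conceal a kinase working at half strength, with a relative carrying more of the load. If the probe inhibits that relative too, the expected protection can turn into sensitivity. None of this requires a change in transcription.

Begin with drug-free phosphorylation of a separate substrate, comparing mutant and wild type per unit of enzyme. If activity is down, try other resistant substitutions and keep the most nearly normal one. Also test the probe on the paralog and other coexpressed pathway kinases.

Now repeat the regrowth curves in all three strains, adding a selective blocker of the likeliest backup, another target inhibitor that misses both that backup and the mutant enzyme, and an unrelated inhibitor of regrowth. Compute mutant-to-wild-type EC50 ratios, taking confidence intervals on the log scale across separate days.

Ratios below one for just the probe and the backup blocker point to compensation, though they would not validate the probe. The idea has only limited support, from growth assays, so test it in your algae by restoring full kinase activity and seeing whether the added sensitivity disappears.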